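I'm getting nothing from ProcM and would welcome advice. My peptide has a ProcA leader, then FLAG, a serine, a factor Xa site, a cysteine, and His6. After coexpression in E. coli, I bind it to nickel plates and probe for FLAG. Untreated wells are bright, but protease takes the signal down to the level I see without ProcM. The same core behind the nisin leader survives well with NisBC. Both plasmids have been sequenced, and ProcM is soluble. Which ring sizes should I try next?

Keep the ring size for now and replace FLAG with HA. Your tags belong to the substrate just as the ring residues do. ProcM's tolerance of natural cores does not guarantee that it will accept a strongly acidic tag, and neither the correct leader nor success with NisBC settles that question. The more neutral HA can restore cyclization. I would work in this order.

1. Check the whole region after the leader, including linkers, for other dense patches of charge close to the ring.

2. Make the HA and His6 construct with nothing else altered, and express it beside your current one. This is the comparison that matters most.

3. Bind each peptide to nickel, treat matched wells with factor Xa or buffer, and probe for HA or FLAG as appropriate. Calculate percent resistance as 100 × digested signal / mock-digested signal.

4. Give the new construct its own background controls by leaving out ProcM and by mutating the serine and cysteine individually to alanine. Include a serine-to-threonine variant too. Dehydrated threonine closes less readily by itself, so reduced but persistent protection points to catalysis.

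5. Should protection remain at background after you have exchanged charged tags, test a natural ProcA precursor. Check by mass spectrometry for 18 Da lost at each dehydrated site, and use fragmentation to establish rings, since cyclization is mass-neutral. Only then consider new ring sizes or another enzyme.

6. Repeat the measurement in whatever fusion you ultimately need. On phage, join the precursor through a linker to the pIII C-terminus, where it stays accessible to cytoplasmic enzymes. Expect conventional Sec-exported N-terminal fusions to give no protection.

The case for HA is narrow. Other sequence features could matter as much as charge, and either dehydration or closure could be the blocked step. If you need FLAG, try it farther from the ring and compare that directly with the HA version.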